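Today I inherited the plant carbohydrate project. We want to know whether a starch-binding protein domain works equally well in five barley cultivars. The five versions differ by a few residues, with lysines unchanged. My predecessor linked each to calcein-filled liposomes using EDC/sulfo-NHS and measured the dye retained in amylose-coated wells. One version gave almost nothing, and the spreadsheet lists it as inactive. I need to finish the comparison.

I should tether all five versions through one defined site and measure again. That means adding an identical Avi-tag at the end farther from the sugar-binding surface, biotinylating with BirA, clearing leftover biotin and checking labeling. I'll titrate each onto a shared streptavidin-liposome stock and compare matched loadings without exceeding the signal maximum.

Unchanged lysines are false comfort, because neighboring residues probably influence how much protein EDC attaches and which way it points. How often this silences a functional protein is unknown. Until the repeat, I'm changing “inactive” to “conjugate binding not detected.”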